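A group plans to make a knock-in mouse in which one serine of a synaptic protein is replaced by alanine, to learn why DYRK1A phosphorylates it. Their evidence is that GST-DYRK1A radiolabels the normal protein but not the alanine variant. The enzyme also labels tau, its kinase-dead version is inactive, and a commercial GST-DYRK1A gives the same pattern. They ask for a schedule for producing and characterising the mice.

**1. Which assumption should be tested before any mice are ordered?**

The project assumes that DYRK1A itself modifies this serine. A GST fusion preparation can phosphorylate proteins that the untagged kinase does not, while handling tau normally. The dead mutant would lose either kind of activity, the commercial enzyme shares the tag, and the alanine variant only locates the site.

**2. What belongs first on the schedule?**

Cleave GST from half of one batch, remove tag and protease, and mock-treat the other half. Verify both by gel, and add a FLAG-tagged version. Test all three on the synaptic protein and tau together, with equal molar amounts, times and exposures, in the linear range. For each, calculate candidate signal divided by tau signal after subtracting background.

**3. How does the outcome change the plan?**

Comparable ratios support direct phosphorylation in vitro, so cell experiments come next, followed by mice. Losing only the candidate signal undermines the rationale, because a mouse phenotype could not be attributed to DYRK1A on this evidence. Losing both suggests enzyme damage and calls for a fresh preparation.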